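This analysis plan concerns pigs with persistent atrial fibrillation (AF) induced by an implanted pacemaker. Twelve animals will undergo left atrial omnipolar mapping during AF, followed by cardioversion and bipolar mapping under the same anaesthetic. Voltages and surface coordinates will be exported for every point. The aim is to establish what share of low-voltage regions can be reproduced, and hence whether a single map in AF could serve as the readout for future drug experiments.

The reference will comprise two paced maps, acquired at 600 ms and then 250 ms. Some myocardium loses voltage only during rapid activation, so a slow reference alone would count reproducible regions as errors and could lead us to reject a useful readout.

Catheter, settings and pacing site will be constant, with similar sampling density throughout. Only beats with 1:1 atrial capture will qualify. Animals unable to sustain 250 ms will be analysed separately at their fastest tolerated interval.

Points will be paired within 3 mm along the surface, with low voltage provisionally defined as below 0.5 mV. AF regions will be fixed if low at 600 ms, functional if low only at 250 ms, and unconfirmed if normal at both. Regions normal at 600 ms without fast data will be indeterminate. The primary endpoint is (fixed + functional) / all AF regions assessed at both rates.

These settings come from limited human evidence and may not suit pigs. We will therefore vary the cutoff and required overlap, and test whether AF voltages agree more closely with fast pacing.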